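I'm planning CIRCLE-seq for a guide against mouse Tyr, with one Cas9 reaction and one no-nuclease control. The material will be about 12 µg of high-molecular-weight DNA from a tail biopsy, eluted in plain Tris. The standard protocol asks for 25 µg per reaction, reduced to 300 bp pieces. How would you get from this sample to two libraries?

People often fear that tail DNA is degraded, but yours is of high molecular weight, so that needn't detain us. The thing to question is the input requirement. Such a figure includes all the losses of one particular preparation method, and it can shrink when a wasteful step is replaced.

Here, 25 µg assumes sonication and 1% recovery. On those terms you'd get 120 ng of circles, need 500 ng, and conclude that the biopsy is too small. But sonication may leave ends that ligate badly, and a fragment survives only with adapters on both.

Whatever the explanation, circle yield can depend heavily on fragmentation, so try enzymes before taking more tissue. Recovery can reach about 7%, although the evidence is thin. Keep the DNA free of EDTA, which inhibits the enzymes, and run a short time course on spare tail DNA with a kit such as KAPA HyperPlus, aiming for 300 bp. Carry 3.5–4 µg through to purified circles and divide their mass by the input. Your total requirement is 500 ng divided by that fraction. Collect more only if it exceeds your supply.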